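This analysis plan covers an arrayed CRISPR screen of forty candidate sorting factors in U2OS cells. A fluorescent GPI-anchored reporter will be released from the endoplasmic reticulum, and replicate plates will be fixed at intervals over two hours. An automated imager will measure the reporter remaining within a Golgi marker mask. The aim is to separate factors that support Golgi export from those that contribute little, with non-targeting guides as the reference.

Every knockout and control will be run both with and without nocodazole, which removes microtubules, before any factor is classed as minor. In HeLa cells, AP-1 adaptor knockout leaves GPI-anchored cargo exit almost unchanged with microtubules, but lengthens it by half to twofold overall without them, to 1.5 to 2 times the control value. That contrast is not established for U2OS cells. If it carries over, untreated plates alone would discard real contributors.

Treated plates will receive 10 µM nocodazole from four hours before release until fixation. All wells will receive 100 µg/mL cycloheximide at release. Masks will include scattered Golgi stacks.

For each condition, we will estimate the half-time of decline from the peak and calculate R = knockout half-time / control half-time. Wells without a decline will be reported as fraction retained. Arrival will be analyzed separately, and intact cells will be imaged live for tubules. Treated plates whose controls fail to export will be considered uninformative.

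Factors with a larger R in nocodazole, or excess tubules, will be reported under both conditions and advanced to sorting assays. The remainder will be classified by their untreated result.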